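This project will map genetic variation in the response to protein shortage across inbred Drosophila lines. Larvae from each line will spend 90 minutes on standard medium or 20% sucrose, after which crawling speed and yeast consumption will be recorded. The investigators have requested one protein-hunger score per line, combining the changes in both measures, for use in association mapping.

The measures will be analyzed separately, because a combined score could map thirst. This exposure approximately doubles drinking, and water alone normalizes crawling while protein is still lacking.

For each line, sucrose-treated larvae will receive 15 further minutes on either water or sucrose, then be tracked beside fed controls after uniform, brief rinses. Sucrose speed minus rehydrated speed will be mapped as the water-reversible trait. Rehydrated speed minus fed speed will be labeled possibly nutritional.

Yeast consumption will represent protein appetite, provided that complete food containing 20% sucrose prevents its rise.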